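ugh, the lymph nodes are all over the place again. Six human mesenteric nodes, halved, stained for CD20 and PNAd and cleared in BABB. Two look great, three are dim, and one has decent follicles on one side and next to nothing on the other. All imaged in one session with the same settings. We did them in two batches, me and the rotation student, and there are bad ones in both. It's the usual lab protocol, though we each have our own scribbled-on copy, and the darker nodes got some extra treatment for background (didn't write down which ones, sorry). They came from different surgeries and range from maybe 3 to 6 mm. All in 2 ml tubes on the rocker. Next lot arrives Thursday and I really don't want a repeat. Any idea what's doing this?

My first suspect is the background treatment, especially if it's Sudan Black, which blocks light, or copper after staining, which can dim the bound dyes. Check both copies for what went on and when. Size and cramped tubes come next, then fixation differences.

Slice a dim node and the lopsided one, and image the fresh faces.

1. Dim edges and centre suggest quenching or overfixation. Restain rehydrated sections with and without citrate retrieval. Recovery without it favours quenching, while needing it favours fixation.
2. A bright rim means poor penetration, so cut thinner.
3. One dark side suggests capsule or tube contact blocking antibody. Rotate the node first, since darkness that stays with the far side is optical.

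For Thursday, agree one written protocol, fix for 24 hours, trim fat, cut 2 mm slices and use well-filled 5 ml tubes. Do any quenching before antibodies and log it. Results with copper vary between labs, so keep an untreated slice per node to compare.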